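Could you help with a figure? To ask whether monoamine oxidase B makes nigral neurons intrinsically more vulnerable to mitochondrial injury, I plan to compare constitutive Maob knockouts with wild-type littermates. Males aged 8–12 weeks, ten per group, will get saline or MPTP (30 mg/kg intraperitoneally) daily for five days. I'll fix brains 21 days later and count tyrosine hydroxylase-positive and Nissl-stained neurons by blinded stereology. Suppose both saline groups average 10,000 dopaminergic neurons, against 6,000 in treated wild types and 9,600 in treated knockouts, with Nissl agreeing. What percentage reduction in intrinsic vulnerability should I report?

Let's start with the arithmetic. Wild types lose 40% of their neurons and knockouts lose 4%, so the lesion is 90% smaller. Now let's imagine that we publish this as reduced intrinsic vulnerability and it proves wrong. The saline groups matched, and Nissl counts showed real cell loss beyond mere downregulation of tyrosine hydroxylase. What could those controls have missed?

Working backwards, the neurons die because MPP+ inhibits mitochondrial complex I. It enters them through the dopamine transporter, and before that it has to be made from the MPTP we injected. That conversion depends on MAO-B, largely in astrocytes. We have therefore deleted the enzyme that generates the insult, and none of our controls measures how much reaches the neurons.

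Could the difference in exposure be big enough to explain everything? We would need MPP+ to fall below damaging levels, which is just what we expect when its main route of formation is gone. MAO-A compensates poorly, and MAO-B inhibitors given beforehand largely prevent MPTP lesions. Knockout neurons with entirely normal sensitivity could easily give us a count of 9,600.

So we shouldn't report any percentage reduction in intrinsic vulnerability. We can label the figure "90% less MPTP-induced neuron loss in Maob knockouts (4% versus 40%)" and say that reduced bioactivation is the likeliest explanation. We can check that by measuring striatal MPP+ in a separate cohort, around 90 minutes after dosing and at later times. To ask our original question, we need a challenge that bypasses MAO-B, such as locally delivered MPP+ or rotenone, with comparable exposure confirmed in both genotypes and, for MPP+, comparable transporter uptake. Even then, a constitutive knockout also changes the glia, so calling any protection intrinsic would require neuron-specific deletion or purified neurons.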